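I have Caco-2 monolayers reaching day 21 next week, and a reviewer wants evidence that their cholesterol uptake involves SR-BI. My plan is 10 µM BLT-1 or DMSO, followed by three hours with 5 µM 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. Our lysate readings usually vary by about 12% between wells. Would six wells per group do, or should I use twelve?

Make 21-methylpyrenyl-cholesterol your primary tracer, and spend those extra wells piloting it beside NBD. Under your conditions, BLT-1 should cut pyrene uptake by over 60% yet leave NBD at roughly 100% of DMSO. Twelve wells would probably miss the receptor just as six would.

Cross both probes with inhibitor and vehicle, keeping your doses. Add untreated wells at 2 mM taurocholate. Going from 2 to 5 mM should boost pyrene around tenfold or more, and NBD only slightly. After a 2 mM taurocholate wash and lysis in 0.5% SDS, measure pyrene at 330/400 nm and NBD at 470/530 nm against lysate standards. Size the final experiment from the responsive probe's effect and scatter.

Not every lab sees the same behaviour, so let that pilot decide. NBD uptake can also be lowered by high-dose ezetimibe in Caco-2 and by SR-BI knockout in mouse macrophages. Present it as passive only after checking ezetimibe and SR-BI or NPC1L1 knockdown.

If you can get only NBD by next week, anticipate a null that cannot rule out SR-BI.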